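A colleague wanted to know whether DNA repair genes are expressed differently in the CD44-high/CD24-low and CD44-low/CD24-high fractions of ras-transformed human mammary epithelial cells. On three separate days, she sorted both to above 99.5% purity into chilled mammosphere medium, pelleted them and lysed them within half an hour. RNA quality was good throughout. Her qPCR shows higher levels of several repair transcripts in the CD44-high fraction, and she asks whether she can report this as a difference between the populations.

Such data arise from whichever cells are present at lysis. Identity becomes doubtful when sorted fractions are expanded attached in serum-free mammosphere medium, where stem-like cells produce CD24-high epithelial cells within two weeks and non-stem cells die. Supplemented medium with 10% serum can instead hold both for about a month, although labs' results vary and anyone expanding cells should recheck their markers. Her cells, however, were lysed within half an hour and never cultured. The sort purity still describes her samples, so she can report the difference as planned.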